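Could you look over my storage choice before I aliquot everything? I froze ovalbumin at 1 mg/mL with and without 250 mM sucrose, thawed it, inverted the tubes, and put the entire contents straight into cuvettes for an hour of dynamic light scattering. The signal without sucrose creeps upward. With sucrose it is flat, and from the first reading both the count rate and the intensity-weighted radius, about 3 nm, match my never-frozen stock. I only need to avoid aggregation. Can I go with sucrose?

Yes, go ahead. A flat trace misleads when protein has aggregated during freezing and the particles merely stop growing afterward. In that case you would need to spin the sample and measure what was lost. Your whole, unfiltered sample matches never-frozen stock in both intensity and size from the outset. Micron-sized aggregates would dominate those readings, so there is no sign of an arrested population.

Make your aliquots in 250 mM sucrose, keep the tested buffer, volume and freezing routine, and report no detectable aggregation after one thaw.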